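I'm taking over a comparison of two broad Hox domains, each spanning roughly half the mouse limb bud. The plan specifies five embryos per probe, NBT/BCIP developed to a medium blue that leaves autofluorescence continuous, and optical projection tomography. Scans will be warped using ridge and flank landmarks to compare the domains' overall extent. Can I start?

I'll be reading location from superimposed images, and an indistinct boundary can make nearby material look incorporated. Particles that merely settle on an oil-water interface can register as a film belonging to it. The limb equivalent is a darkly stained apical ridge whose signal maps into the mesenchyme, probably through lost landmarks and limited resolution.

That trouble arises when stain blots out a thin guiding structure. Our staining depth leaves the autofluorescence unbroken, so I'll see every landmark, and half-bud domains are the scale that this mapping handles well.

I'll start as planned, fitting the warp to the anatomy, applying it to the signal and taking the median of each five.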